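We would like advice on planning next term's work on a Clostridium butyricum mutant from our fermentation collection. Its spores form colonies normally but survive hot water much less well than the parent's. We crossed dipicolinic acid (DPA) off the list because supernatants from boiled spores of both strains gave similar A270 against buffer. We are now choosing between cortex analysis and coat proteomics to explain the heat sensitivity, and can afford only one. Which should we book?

Hold off on both, because your choice assumes that DPA has been excluded, and those readings cannot exclude it. Spores containing almost none can shed other material that absorbs at 270 nm even when they are never boiled. A shortage of DPA would also explain poor wet-heat survival alongside normal plating. The misleading absorbance is known in Clostridium difficile, and I cannot say whether your species shows it, so test it this way.

1. Start with about three separate spore crops per strain. Establish counts per OD600 unit for each, as spores low in DPA may refract less.

2. Draw two aliquots from every crop, each with about 2 × 10^7 spores in 1 ml. Boil one for an hour while the other sits at 37°C, then spin both down. This unheated partner matters most, because each crop has its own background.

3. Calculate ΔA270 = boiled − unboiled, keeping both original numbers. Be suspicious if the mutant starts high and hardly moves.

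4. Distinguish background from DPA by adding 10 µl of every supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Read fluorescence 15 minutes later, using 270 nm excitation and 545 nm emission.

5. Calibrate with DPA in identical buffer, because phosphate can lower the signal, and stay in the linear range. DPA per spore is the boiled-minus-unboiled concentration times extract volume, divided by spore count. Let terbium overrule absorbance once you have recovered a known DPA addition from the extract.

The outcome decides where your money goes. If DPA is missing, sporulate the mutant with 100 µg/ml DPA and retest content and heat survival. Restoration points toward synthesis, whereas no restoration hints at uptake without establishing it. If the unheated samples give substantial terbium signal, investigate leakage or early germination. If DPA is normal and retained, book the cortex analysis, since the cortex helps maintain the core dehydration on which wet-heat resistance depends.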